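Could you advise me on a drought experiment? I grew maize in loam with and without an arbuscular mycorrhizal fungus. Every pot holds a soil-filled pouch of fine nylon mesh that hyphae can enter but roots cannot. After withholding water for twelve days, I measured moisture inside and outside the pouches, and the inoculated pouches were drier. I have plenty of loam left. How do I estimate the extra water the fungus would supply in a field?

Measure how much the mesh obstructs flow before extrapolating. Drying loam can lose contact with it, stranding water in controls, so hyphae may merely restore normal flow.

Pack replicate fungus-free cores at pot density, half with mesh across the middle. Saturate them and let them evaporate, logging tensiometers above and below mid-height. Using your retention curve, match each pot's outside moisture to an upper reading, then convert the corresponding lower readings into predicted pouch moistures.

Controls should match the mesh prediction. Only drying beyond the no-mesh prediction suggests additional water supply in undivided soil.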